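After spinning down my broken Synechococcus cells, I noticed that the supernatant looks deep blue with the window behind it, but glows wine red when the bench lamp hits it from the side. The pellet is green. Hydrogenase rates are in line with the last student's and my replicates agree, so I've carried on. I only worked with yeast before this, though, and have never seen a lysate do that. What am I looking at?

That's phycocyanin, the blue light-harvesting protein of cyanobacteria, and the red glow is its fluorescence. It's just what a well-broken Synechococcus prep should look like, so you were right to carry on.

With the window behind the tube, you see the light that gets through. Phycocyanin absorbs orange and red, peaking near 620 nm, which leaves blue. With the lamp to the side, you mostly see light that the pigment emits, at around 650 nm, with a contribution from its relative allophycocyanin. In intact cells, that energy passes efficiently to chlorophyll. Breakage detaches the antennae from the membranes, so much more of it escapes as fluorescence. The pellet is green because chlorophyll stays bound in the thylakoid membranes, which come down with the debris and any unbroken cells.

The pigment does matter for a few things you wouldn't have met with yeast:

1. It absorbs where reduced viologens are read, around 580 to 605 nm. If that's your assay, a steady background won't change the slope, provided total absorbance stays within your instrument's linear range, usually below about 1.5.
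2. It overlaps with the Bradford reading at 595 nm. This is usually negligible after dilution, and you can check by reading the same amount of extract in buffer without reagent.
3. It makes up a large share of the soluble protein, and that share changes with light and nitrogen supply. If you compare growth conditions, activity per milligram can shift without any change in hydrogenase, so record activity per amount of cells too.
4. It gives you a free check on lysis. With the same cell density and volume, the A₆₂₀ of diluted supernatant should be similar between preps, so an unusually pale one suggests poor breakage before you've spent time assaying it.

If you run the extract on an SDS gel, expect heavy bands at roughly 16 to 20 kDa, which are the subunits of these same proteins.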